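PCR testing of vaccinated monkeys is meant to reveal whether a challenge virus got past their defences. But tissues taken months later can test negative even when immune cells remember a protein that only the challenge virus makes. Infection probably occurred and was brought under control. Any event that subsides can be underestimated by an observer who arrives long afterwards.

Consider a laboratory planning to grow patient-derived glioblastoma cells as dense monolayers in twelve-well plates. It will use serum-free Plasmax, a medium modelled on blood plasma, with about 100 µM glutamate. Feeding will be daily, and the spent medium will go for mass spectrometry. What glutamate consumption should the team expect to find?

Here, too, the test comes long after the trigger. Feeding corresponds to the challenge, and spent medium to the late tissue sample. A brief burst of uptake would be averaged over idle hours and mistaken for a modest appetite.

Expect consumption of nearly everything supplied. These brain tumour cells can remove the glutamate in about three hours, leaving almost none for the next 21. The apparent rate, around 4 µM per hour, would reflect the ration, while the real one could exceed 30. Findings differ among laboratories, but medium, unlike those tissues, is easy to check repeatedly. Sample at 0, 0.5, 1, 2, 3, 6 and 24 hours, include cell-free wells, and calculate uptake from the opening straight-line decline.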